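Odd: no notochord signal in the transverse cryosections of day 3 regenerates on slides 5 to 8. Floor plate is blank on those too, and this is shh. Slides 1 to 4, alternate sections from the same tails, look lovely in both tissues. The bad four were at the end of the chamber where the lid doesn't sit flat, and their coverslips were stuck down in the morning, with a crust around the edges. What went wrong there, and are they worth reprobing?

Slides 5 to 8 almost certainly dried out during the overnight hybridization. The poor seal let moisture escape, and the crust was dried buffer, which concentrates salt and can ruin both hybridization and tissue. Slides 1 to 4 clear the probe and the tails. I wouldn't reprobe unless you need those particular levels, since you already have the neighbouring sections and dried ones rarely recover well.

If you do need them, look under phase contrast or with DAPI first:

1. If the sections are intact and clean, drying probably stopped the probe from hybridizing, and one retry is reasonable.
2. If the notochord and spinal cord are torn or missing, the stuck coverslips took tissue with them, and there is nothing to rescue.
3. If the tissue is glazed or has heavy purple deposits, cut fresh sections, because the background is likely to stay.

For a retry, soak off any mounted coverslips in PBS (assuming aqueous mountant), wash in warm 2x SSC, and refix for 10 minutes in 4% PFA. Skip any further proteinase K, prehybridize for an hour, and add fresh probe at your usual concentration. Include an unused slide as a positive control, and treat a second blank as uninformative about shh. Any rescued signal will show location, but its intensity won't be comparable with the first four.

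For the next run:

1. Use a box with a gasket and clips, or seal the chamber inside a zip bag.
2. Line it with paper soaked in 50% formamide and SSC matching your hybridization buffer, and keep the slides level and raised above it.
3. Use about 150 to 200 µl of probe mix under a full-length coverslip.
4. Let the coverslips slide off by themselves in prewarmed wash buffer, since prying strips sections.

Before risking more tails, leave a blank slide with buffer and a coverslip at that end overnight. If the coverslip still glides in the morning, the chamber is fixed.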